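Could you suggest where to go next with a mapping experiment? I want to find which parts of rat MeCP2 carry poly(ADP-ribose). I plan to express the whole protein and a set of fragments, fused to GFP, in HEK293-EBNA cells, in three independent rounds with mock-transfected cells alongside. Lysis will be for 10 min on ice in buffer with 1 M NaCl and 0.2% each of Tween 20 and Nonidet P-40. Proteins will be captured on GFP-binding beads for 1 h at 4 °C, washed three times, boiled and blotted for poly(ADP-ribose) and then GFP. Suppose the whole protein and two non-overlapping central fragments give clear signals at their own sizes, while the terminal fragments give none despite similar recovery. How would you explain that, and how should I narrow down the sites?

The telling detail is that each signal runs at the size of its own construct. MeCP2 can associate with PARP1 and bind polymer noncovalently, so a pull-down might collect poly(ADP-ribose) that belongs to something else. However, 1 M NaCl disrupts most such interactions, and boiling in SDS separates what remains. Automodified PARP1 would run at roughly 116 kDa and above whichever fragment was used, and would not shift with the construct. The well-recovered negative fragments also argue against modification of GFP or nonspecific antibody binding.

The straightforward explanation is that MeCP2 is covalently modified in at least two places, one within each central fragment, and that each fragment can be modified without the other. The termini carry no detectable polymer when expressed alone.

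Next, divide each positive fragment into overlapping pieces of roughly 30–50 residues, keeping them nuclear with an added localization signal where needed. Delete the smallest positive segments from full-length MeCP2, singly and together, and compare poly(ADP-ribose) signal relative to GFP. Single deletions should reduce it, and the double deletion should remove most of it.

To identify residues, purify the protein with PARP and PARG inhibitors in the lysis buffer, trim the chains to single ADP-ribose units with PARG, and use mass spectrometry with electron-transfer fragmentation. Consider serine, glutamate, aspartate and lysine as acceptors. Confirm the candidates by substitution in full-length MeCP2, combining mutations because neighboring residues can take over.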